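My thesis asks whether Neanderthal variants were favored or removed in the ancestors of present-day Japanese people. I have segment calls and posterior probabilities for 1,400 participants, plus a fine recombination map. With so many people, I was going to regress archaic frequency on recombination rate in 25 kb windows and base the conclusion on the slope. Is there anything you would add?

That slope could give you a tiny p-value with the wrong sign. Removal of Neanderthal variants makes it positive, but segments stretch further and are called more easily where recombination is low. This appears able to turn fine-scale correlations negative, depending on software and probability threshold. Recruiting more people does not fix it.

I would add at least two other callers and derive frequencies from both raw posteriors and a range of thresholds. Resample every map, including log recombination, to equally spaced points. Replace your windows with maximal overlap Haar wavelets, which isolate variation at successively doubled distances.

Make your first figure the correlation between callers' coefficients against scale. It will probably be low through tens and hundreds of kilobases, becoming high only after several megabases, though your own curve must decide. Make the second figure each map's correlation with recombination. For both, weight chromosomes by length and draw chromosome-jackknife intervals.

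Base your conclusion on scales where callers and thresholds concur, allowing for gene density. A fine-scale reversal could be biological, but these figures cannot establish that.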